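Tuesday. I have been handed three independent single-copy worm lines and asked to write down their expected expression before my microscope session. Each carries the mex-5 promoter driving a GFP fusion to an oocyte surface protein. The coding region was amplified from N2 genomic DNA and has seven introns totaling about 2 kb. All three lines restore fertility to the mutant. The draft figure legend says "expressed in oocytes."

Introns can carry enhancers that work outside the promoter's tissue, so I have 2 kb of possible regulatory DNA to account for. Restored fertility tells me the protein works, but says nothing about where else it appears.

I will list the native pieces, then search both intron strands for tissue-factor sites, starting with the GATA factors that drive gut transcription. Chance gives about 2Lp hits, for length L and per-position match probability p. If p were one in 1,000, I would expect four, so a few hits prove little. With sites present, I will write "oocytes, and quite possibly intestine." The link to those sites is unproven, so I have to look.

My biggest mistake would be cropping to the gonad and dismissing any gut glow. I need whole worms, long exposures and age-matched N2 at identical settings. I will subtract the N2 intestinal mean and compare what remains with the N2 spread. If a GFP-specific excess recurs across my lines, the legend changes. Intestinal RNA detection and a same-locus intron swap would then address its source.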